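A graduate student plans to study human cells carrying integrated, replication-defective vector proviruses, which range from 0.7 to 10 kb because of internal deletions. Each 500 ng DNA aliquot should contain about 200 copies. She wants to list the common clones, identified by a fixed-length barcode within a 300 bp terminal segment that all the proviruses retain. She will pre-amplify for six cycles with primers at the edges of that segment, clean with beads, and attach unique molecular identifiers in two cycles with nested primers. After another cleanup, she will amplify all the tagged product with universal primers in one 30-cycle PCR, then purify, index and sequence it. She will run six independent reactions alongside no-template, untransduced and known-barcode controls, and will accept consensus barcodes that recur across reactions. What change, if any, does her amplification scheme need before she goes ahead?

The range from 0.7 to 10 kb looks alarming, because PCR favours short templates. However, the polymerase copies only the stretch between the primers, and here that is the same 300 bp in every provirus. The deletions lie outside it and the barcode has a fixed length, so heavily deleted proviruses should gain no meaningful advantage.

A subtler issue is the order of the steps. Unique molecular identifiers normally go onto original molecules so that each tag stands for one starting copy. Here, six cycles can turn one provirus into dozens of copies before tagging, and each may receive a different tag. Counting tags would therefore overstate the number of proviruses sampled. But she wants a list of common clones, and her evidence is recurrence across separate aliquots. For that purpose, pre-amplification helps by protecting scarce templates against losses during cleanup and tagging.

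The same ordering means that an early polymerase error could appear in several tag families and survive consensus. It would ordinarily be confined to one reaction, though, and any repeat should be a faint near copy of an abundant barcode. Her recurrence rule removes most such errors, and the known-barcode control shows how many remain.

What about putting everything through one 30-cycle PCR? Two hundred copies become at most about 13,000 before tagging, and fewer after losses, so the reaction may reach a plateau late on. That can encourage template switching, which is serious when one needs to preserve linkage along a long molecule. Here, a short amplicon should extend fully, there is just one barcode to read, and late chimeras should be minorities within their tag families. Splitting the reaction would be unlikely to change her list.

Finally, consider sampling. A clone making up 1% of proviruses contributes about two copies per aliquot and is present in roughly 86% of them, so it should almost always occur in at least two of six. Clones near 0.1% will often be missed, but those are not her target. The negative controls cover the risk that contamination mimics recurrence.

We can be quite confident that the scheme suits her question, and she should go ahead without changing it.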